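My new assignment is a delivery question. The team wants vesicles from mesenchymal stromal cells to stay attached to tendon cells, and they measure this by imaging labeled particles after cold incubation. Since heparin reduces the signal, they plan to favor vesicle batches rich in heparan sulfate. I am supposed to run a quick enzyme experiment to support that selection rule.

A rushed confirmation could have us selecting for the very coating that prevents attachment. If I expose for bright controls, any gain after digestion may be clipped and dismissed as enzyme failure. Fibroblast vesicles can bind about twice as well without their heparan sulfate, although heparin blocks them. Experience elsewhere is mixed, so tendon cells need their own test.

I will therefore let digested material determine the exposure, with linear measurement reaching fivefold above control and tenfold below.

I'll leave vesicles overnight at room temperature in 0.6 milliunits/mL heparinase I and 0.3 of heparinase III. These and their mocks then go through size exclusion, an ELISA for removal, and checks of size, brightness, and count. I'll also digest recipients separately, using double those concentrations for an hour at 37°C.

Following an hour's binding at 4°C, I'll compute signal per nucleus, then exp(mean(ln(treated/mock))) across independent preparations. A consistent gain with stripped vesicles would argue against our rule. Actual delivery will need a separate assay, because heparan sulfate can still promote uptake.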